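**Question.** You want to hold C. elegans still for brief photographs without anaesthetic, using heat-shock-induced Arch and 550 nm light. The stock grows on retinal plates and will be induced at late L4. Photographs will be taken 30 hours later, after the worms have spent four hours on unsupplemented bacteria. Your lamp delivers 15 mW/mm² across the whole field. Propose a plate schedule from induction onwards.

**Model answer.** Uneven or feeble illumination is the obvious worry, but 15 mW/mm² throughout the field is enough to stop nearly all responsive worms.

The real choice is when to end a supplement whose target appears slowly. A molecule that is soon lost when free is useful only if something is already there to capture it. Here the molecule is retinal and its captor is Arch. Changing plates at heat shock would be convenient, but would give essentially no paralysis, and the method would be wrongly judged useless for photography.

Free retinal probably becomes insufficient about 6 hours after withdrawal or sooner, whereas Arch needs roughly 12 hours to become fully effective. Arch that has been loaded, however, is known to keep working for at least a day. Therefore, after 30 minutes at 37°C, keep the worms on bacteria containing 500 µM retinal, in darkness at 20°C. Transfer them to unsupplemented bacteria at 26 hours, and photograph them at 30.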